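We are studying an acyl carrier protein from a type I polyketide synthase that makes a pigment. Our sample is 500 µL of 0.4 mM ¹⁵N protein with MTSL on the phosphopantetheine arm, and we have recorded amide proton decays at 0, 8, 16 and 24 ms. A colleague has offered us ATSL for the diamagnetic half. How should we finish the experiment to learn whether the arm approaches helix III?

Your best reference is already in the tube. Once the paramagnetic data are complete, add 5 µL of 200 mM ascorbic acid and incubate at 25 °C for two hours. Verify the pH, let the bleached peaks finish returning, and repeat the decays. Subtract each reduced R₂ from its paramagnetic partner.

ATSL's slightly different head group can make the arm stick in two long-lived conformations, splitting precisely the peaks that report its approach. A single mass cannot exclude this. How often it happens is unknown, so compare whichever reference you use with holo and require single peaks.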